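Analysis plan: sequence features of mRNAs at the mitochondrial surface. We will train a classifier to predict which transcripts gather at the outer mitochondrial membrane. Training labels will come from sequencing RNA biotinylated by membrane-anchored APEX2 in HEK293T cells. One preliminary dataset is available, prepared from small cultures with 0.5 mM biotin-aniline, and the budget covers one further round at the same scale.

A classifier fitted straight away could learn abundance instead of localization, because low recovery leaves scarce resident transcripts labeled as negatives. At 0.5 mM, the probe limits yield, so we will settle labeling before modeling.

**Labeling.** New cultures will receive 5 mM biotin-aniline (30 minutes, 37°C) and 1 mM peroxide (10 seconds). Three quenches with 10 mM ascorbate, 10 mM azide and 5 mM Trolox will precede immediate extraction, DNase digestion and streptavidin enrichment. We expect more RNA at similar specificity. Biotin-phenol at 5 mM is excluded because its off-target capture would introduce false positives.

**Acceptance.** The gain for this construct is unknown, and more RNA need not mean more transcripts. We will therefore measure RT-qPCR recovery relative to input at both biotin-aniline doses. The higher dose passes if a known surface mRNA is recovered better and its recovery divided by that of XIST is maintained.

**Training labels.** Enrichment will be calculated against identically treated cytosolic APEX2, with a threshold from ROC analysis of established positives and negatives. Selected new hits will undergo single-molecule FISH before fitting.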